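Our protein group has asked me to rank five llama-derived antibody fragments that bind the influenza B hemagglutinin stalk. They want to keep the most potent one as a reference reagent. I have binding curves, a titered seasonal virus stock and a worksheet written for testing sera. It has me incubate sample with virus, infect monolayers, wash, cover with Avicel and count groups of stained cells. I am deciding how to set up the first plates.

Each group of cells reflects entry followed by spread. The worksheet removes the fragments before spread begins, so I could reject one that works well at that later stage. The essential change is to put each fragment in the overlay at its full test concentration.

I'm extrapolating from slim evidence on influenza A, so I need to check this for fragments and influenza B. After a range-finding plate, I'll test eight threefold dilutions around each EC50 in triplicate, with fragment present throughout, only in the overlay, or only until the wash. That last series should reach about 100 times the continuous EC50.

I'll aim for 30 to 60 control foci and commit to a minimum of five infected cells per focus. Then I'll fit 100 × (1 − treated count / control count) against log concentration.

The ranking will use continuous exposure, with timing and threshold stated. Dividing the other EC50s by that value tells me the rest. An overlay-only ratio near one lets me skip preincubation, while a high washout ratio means the fragment is needed during replication.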